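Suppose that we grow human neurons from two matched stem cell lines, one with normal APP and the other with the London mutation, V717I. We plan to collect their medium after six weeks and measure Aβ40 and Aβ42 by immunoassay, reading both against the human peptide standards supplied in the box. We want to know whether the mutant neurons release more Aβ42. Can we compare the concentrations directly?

Ask whether the peptides themselves differ. They do in App SAA mice, whose Arctic substitution falls within the 4G8 epitope. In brain from four-month-old homozygotes, the MSD V-PLEX 4G8 kit is nevertheless more sensitive than the 6E10 kit, so you choose it, report Aβ42/Aβ40, and check peptide recovery before comparing concentrations with wild type.

Now locate V717I. It lies beyond the end of Aβ42, so both cultures release ordinary human Aβ40 and Aβ42, identical to the standards. Use the supplied calibrators and compare the concentrations directly.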